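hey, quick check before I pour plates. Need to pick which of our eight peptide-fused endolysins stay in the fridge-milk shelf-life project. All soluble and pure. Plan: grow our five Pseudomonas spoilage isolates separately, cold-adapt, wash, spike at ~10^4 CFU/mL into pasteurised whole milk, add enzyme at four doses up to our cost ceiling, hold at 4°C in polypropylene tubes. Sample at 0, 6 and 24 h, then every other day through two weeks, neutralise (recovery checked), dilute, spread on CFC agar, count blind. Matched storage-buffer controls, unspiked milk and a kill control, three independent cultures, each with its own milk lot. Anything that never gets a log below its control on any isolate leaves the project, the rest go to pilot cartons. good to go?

Once an enzyme goes into whole milk, I can see several ways it might never reach Pseudomonas peptidoglycan. The fused peptide could bind casein or fat, proteases could clip it, and calcium and magnesium could stabilise the outer membrane against it. The cold will also slow catalysis. Those effects would confound a test of intrinsic activity, but you are choosing enzymes for refrigerated milk at an affordable dose, so failure for any of those reasons is relevant. Loss to the tube walls should be small with so much milk protein competing for the polypropylene.

Then I think about the cells on their way to becoming colonies. Enzyme carried into the diluent could keep killing after sampling, especially once the milk's protection is diluted away, but you neutralise and have checked recovery. CFC agar might suppress some injured survivors, and cationic peptides might clump cells, either of which would exaggerate killing. Those errors would send a weak candidate to pilot cartons, where it can still fail, and would be unlikely to eliminate a good one. Native pseudomonads could add colonies, but the unspiked milk will reveal them.

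Could a real effect slip between samples or below detection? Starting at about 10,000 CFU/mL, a one-log drop leaves roughly 100 colonies per 0.1 mL before dilution, so it is measurable. The early samples should catch killing followed by regrowth, while the later ones should catch delayed growth before the controls plateau. Matched storage buffer accounts for effects of salts or glycerol, and testing isolates separately stops a resistant strain from hiding a susceptible one.

The decision rule is also forgiving. An enzyme leaves only if it misses a one-log difference at every dose and time on every isolate, with three milk lots represented.

I would pour the plates and go ahead as planned. I am fairly confident that the risk of discarding an enzyme that would be useful on its own under these conditions is low.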